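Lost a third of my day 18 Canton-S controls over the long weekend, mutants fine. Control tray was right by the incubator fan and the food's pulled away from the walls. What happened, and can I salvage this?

Your controls almost certainly dried out. Food pulling away from the walls has lost a lot of water, and the fan would have sped that up over the extra day. The food is the flies' only drink, and they also get trapped in the gap it leaves. Healthy Canton-S should hardly be dying at day 18.

To confirm it, compare the food in the mutant vials and see whether deaths were worst nearest the fan. If the mutants' food has shrunk just as much, put a logger at each tray position, since the outlet may also blow warm air. Check too whether the controls got an older batch of food.

I'd restart for any lifespan comparison you intend to publish. Only the controls were stressed, and the survivors may be damaged or simply the hardiest, so censoring the weekend's deaths won't remove the bias. If some control vials sat out of the draught and still have good food, you can keep those as a smaller comparison, excluding whole vials by food condition rather than death count and reporting that you did. Otherwise, flip the survivors onto fresh food today and carry on as a pilot, which will still show you roughly how long the mutants live. Set up bottles of both genotypes now, because new controls can't be fairly compared with the old mutants. You'll be about a month behind.

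For the new run, mix genotypes within each tray, keep trays out of the direct airflow, and rotate them at every flip. Aim for 60 to 65% humidity, using a wide pan of water and a cheap hygrometer if the incubator has no control. If the fan is unavoidable, shield the vials in a loosely lidded plastic box. Store food bagged in the cold for no more than two weeks, and before a long weekend, flip last thing onto deeper food and top up the water pan.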